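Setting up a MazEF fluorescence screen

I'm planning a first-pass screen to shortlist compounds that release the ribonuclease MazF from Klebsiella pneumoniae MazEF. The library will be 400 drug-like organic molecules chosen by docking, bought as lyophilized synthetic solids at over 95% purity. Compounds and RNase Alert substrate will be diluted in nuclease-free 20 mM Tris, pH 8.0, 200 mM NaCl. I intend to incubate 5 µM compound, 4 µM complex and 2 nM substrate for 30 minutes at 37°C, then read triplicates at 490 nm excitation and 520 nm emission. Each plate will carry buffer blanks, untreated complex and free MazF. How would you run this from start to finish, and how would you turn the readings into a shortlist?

Your signal requires MazF to leave MazE, stay active and cut the reporter, separating its fluorophore from the quencher. Could the compounds do that cutting themselves? They would need to carry RNase or cleave RNA appreciably at 5 µM within 30 minutes. Purified synthetic solids are an unlikely source of enzyme, and ordinary drug-like molecules are very poor RNA cleavers under these conditions. Checking the hits is enough to catch a rare exception.

At the reading step, compound exceeds reporter 2,500-fold, so even weak green fluorescence could register. This should affect only a few compounds, and a reading before substrate addition will identify them. Absorbance losses at 5 µM should generally be small.

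Reporter can also be consumed by the small amount of free MazF in 4 µM complex. That only matters if untreated wells approach the free MazF signal, which your controls will show immediately.

I would run the screen as planned. Dissolve the solids in DMSO and match its final concentration, ideally 1% or less, in every well. Use one pilot plate to set the gain and confirm that 2 nM substrate separates free MazF from untreated complex, aiming for a Z′ of about 0.5 or better. In black, low-binding plates, mix compound and complex, take the background reading, add substrate, seal, incubate for 30 minutes at 37°C and read at 490/520 nm.

Subtract each well's background, then calculate percent activation on each plate as 100 × (compound well − untreated complex)/(free MazF − untreated complex). Treat this as a ranking, since substrate depletion can compress strong responses. Shortlist compounds whose triplicates consistently exceed untreated complex by three standard deviations, and take the best 10 to 20 into dose-response tests, including wells without complex. Confirm actual dissociation for the survivors by size exclusion or a pull-down.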